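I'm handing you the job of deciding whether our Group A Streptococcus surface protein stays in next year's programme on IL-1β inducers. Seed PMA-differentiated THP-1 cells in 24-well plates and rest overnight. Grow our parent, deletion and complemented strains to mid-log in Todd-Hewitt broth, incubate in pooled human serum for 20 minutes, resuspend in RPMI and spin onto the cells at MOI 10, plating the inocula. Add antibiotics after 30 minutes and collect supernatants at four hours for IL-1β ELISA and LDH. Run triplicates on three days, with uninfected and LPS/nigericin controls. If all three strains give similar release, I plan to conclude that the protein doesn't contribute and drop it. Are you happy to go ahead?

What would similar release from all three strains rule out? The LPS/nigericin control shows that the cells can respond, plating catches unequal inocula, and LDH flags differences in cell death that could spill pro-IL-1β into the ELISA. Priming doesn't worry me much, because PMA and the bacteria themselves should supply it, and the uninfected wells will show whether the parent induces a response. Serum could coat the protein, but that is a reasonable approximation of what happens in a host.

But do equal inocula put equal numbers inside the macrophages? Several streptococcal surface proteins resist phagocytosis, so a deletion strain could be ingested more readily, especially after serum opsonization. Once antibiotics go in, the strains would be left at different intracellular doses. If ingested bacteria drive release, twice the uptake could hide half the activity per bacterium, and the complemented strain would match too. IL-1β does not follow uptake in every system, but none of your controls excludes this.

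I would add parallel wells for each strain, with and without serum, and wash, lyse and plate them after 30 minutes of uptake and an hour of antibiotics that kill the extracellular bacteria. If loads differ, I would adjust the inocula and compare IL-1β at matched loads. I would drop the protein only if release is similar at comparable intracellular load.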